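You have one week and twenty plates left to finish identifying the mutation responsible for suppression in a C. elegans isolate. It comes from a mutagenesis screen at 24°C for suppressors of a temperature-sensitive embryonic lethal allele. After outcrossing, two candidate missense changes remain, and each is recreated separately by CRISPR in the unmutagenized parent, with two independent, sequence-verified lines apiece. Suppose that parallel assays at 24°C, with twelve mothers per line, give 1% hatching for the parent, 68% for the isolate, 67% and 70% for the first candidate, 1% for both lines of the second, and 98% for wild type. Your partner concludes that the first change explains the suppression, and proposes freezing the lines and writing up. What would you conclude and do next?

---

Let's see how much is left to explain. The isolate raises hatching from 1% to 68%, and the first candidate alone gives 67% and 70%. Twelve mothers probably supply hundreds of embryos or more per line, although the mother is the proper unit. Even with a standard deviation of fifteen points between mothers, each mean would have a standard error of about four. The rescue is enormous against that, and any difference from the isolate is too small to see.

Could an incidental CRISPR mutation be responsible? It would have to arise in two independent lines and happen to match the isolate's strength, which is very unlikely. A linked passenger from the mutagenesis fails too, because the edits were made in the unmutagenized parent. Reversion of the lethal allele would likewise have to happen twice, and should bring hatching close to 98%.

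With a temperature-sensitive allele, I'd wonder about a slightly cool incubator. But the assays ran in parallel at the screening temperature, and the parent and both lines of the second candidate stayed at 1%. The conditions were clearly restrictive.

Might the second change contribute only alongside the first? We haven't excluded a small effect, but the isolate already carries both and does no better than the first alone, so building the double would largely repeat a comparison we have. Nor does the thirty-point gap to wild type suggest a missing suppressor, since the isolate has the same gap. It simply means that suppression is partial.

We could spend the week asking whether the change reduces or alters the protein's function, but that concerns mechanism, and no answer would change which mutation we name.

So I agree with your partner, with high confidence. The first change is sufficient to reproduce the isolate's suppression at 24°C, and the second has no detectable effect alone. I'd use whatever plates are needed to grow the lines for freezing, and write it up without another experiment.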